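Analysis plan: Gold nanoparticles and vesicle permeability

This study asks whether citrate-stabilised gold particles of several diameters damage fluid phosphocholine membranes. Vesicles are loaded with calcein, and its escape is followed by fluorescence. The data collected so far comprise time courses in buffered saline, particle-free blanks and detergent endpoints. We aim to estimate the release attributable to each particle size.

The primary comparison will be particle-induced release in NaCl versus sucrose. Saline data alone cannot attribute leakage solely to particles, because gold and salt can jointly release dye while the salt-only blank remains flat.

We will therefore test every diameter in both media, with and without particles, using a single vesicle batch purified into buffered sucrose. Buffer, pH and particle-to-lipid ratio will be fixed, and both media will match the measured internal osmolarity. Percentage release will equal 100 × (F − Fblank)/(FTriton − Fblank), with blanks and lysis values taken from the same medium.

Release restricted to NaCl will be classified as salt-dependent. Release in both will indicate that added salt is not required. Conclusions for any size tested only in saline will be confined to that buffer. Direct evidence for salt dependence covers one size and one salt concentration, so we will not assume it generalises.

Supporting controls will test quenching with free calcein and sucrose protection with osmolyte-free buffer and its own blank. Electron microscopy, light scattering and plasmon spectra will assess binding and aggregation, since sealed vesicles may still carry particles.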